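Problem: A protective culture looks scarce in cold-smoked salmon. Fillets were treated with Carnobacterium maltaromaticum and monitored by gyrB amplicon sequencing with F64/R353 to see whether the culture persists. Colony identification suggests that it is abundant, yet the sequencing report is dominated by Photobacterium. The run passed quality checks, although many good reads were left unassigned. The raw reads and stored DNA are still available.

Reassign the reads against both gyrB and parE, and count the two genes together for each species. These primers also amplify the paralogue parE in Firmicutes, where it makes up roughly 70–95% of Carnobacterium reads. A gyrB-only database can therefore lose all but a small fraction of the culture's signal. Photobacterium belongs to the Proteobacteria, which yield only gyrB, so its apparent share rises.

1. Collect both genes from multiple genomes of each expected species, including the culture strain if available. Trim them to the amplicon and label each by gene and species.
2. Rerun assignment on all quality-filtered reads, choosing identity cutoffs from the variation within and between reference species.
3. Divide each species' combined gyrB and parE count by the sample's combined total. Do not halve the count for having two targets.
4. Test some stored DNA by species-specific qPCR and compare it with the new proportion multiplied by total bacterial load, because the sequencing estimate is only semiquantitative.

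If few parE reads appear, investigate extraction or plating bias instead.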